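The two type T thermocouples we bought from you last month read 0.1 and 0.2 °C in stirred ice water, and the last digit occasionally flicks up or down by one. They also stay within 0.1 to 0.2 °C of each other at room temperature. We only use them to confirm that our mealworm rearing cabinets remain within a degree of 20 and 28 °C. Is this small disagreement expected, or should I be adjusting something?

Yes, that is expected, and nothing needs adjusting. Standard type T tolerance is about ±1 °C, or ±0.5 °C for the tighter grade, so both probes are comfortably within specification. The flicker in the last digit is just rounding and slight electrical noise in the meter.

They are plenty good enough for checking that your cabinets stay within a degree of 20 and 28 °C. Place the tip beside the mealworm trays and let the reading settle with the door closed, since opening it quickly changes the air temperature.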